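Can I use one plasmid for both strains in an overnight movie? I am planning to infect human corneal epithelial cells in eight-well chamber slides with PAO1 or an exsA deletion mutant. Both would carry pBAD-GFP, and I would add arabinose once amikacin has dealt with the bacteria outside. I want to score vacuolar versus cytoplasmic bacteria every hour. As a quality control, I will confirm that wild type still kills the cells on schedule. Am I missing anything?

Yes, your wild-type score depends on the label. Fewer PAO1 show cytoplasmic spread in corneal cells with induced pBAD-GFP than with GFP driven by a type III secretion (T3SS) promoter. The combination of plasmid and arabinose also cuts effector secretion in broth. Your mutant stays in vacuoles, so chances are that your design would undersell the contrast you want to measure.

Your quality control would pass regardless, as wild type kills at much the same rate with both labels.

Put a T3SS-promoter GFP reporter in PAO1. The exsA mutant cannot activate it, and your existing plasmid is a reasonable choice there. One schedule that works is an MOI of 10, followed at 3 hours by 200 µg/mL amikacin and 0.8 µg/mL propidium iodide. Add arabinose to 1% in the mutant's chambers alone at 3.5 hours, then follow invaded cells hourly from 4 to 20 hours.

You will not see wild-type bacteria whose T3SS is off. Accept that trade, use the two plasmids, and state in your legend that the wild-type scores describe T3SS-expressing bacteria.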